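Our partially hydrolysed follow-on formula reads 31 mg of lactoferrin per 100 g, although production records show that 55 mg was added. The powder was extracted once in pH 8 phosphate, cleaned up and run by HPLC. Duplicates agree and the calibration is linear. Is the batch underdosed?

Spike the powder before deciding, because calibration misses extraction and heparin-capture losses. Extract twice in warm pH 8 phosphate and calculate recovery as 100 × (spiked − unspiked) / added. This often works, but labs' results for such formula vary for untested reasons.

Below 90%, use pH 6.0 phosphate with 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20 together. Binding survives the urea, but higher pH reduces recovery. Consider two or three extractions below 100 mg/100 g. Evidence for this recipe is thin, so recheck your spikes.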